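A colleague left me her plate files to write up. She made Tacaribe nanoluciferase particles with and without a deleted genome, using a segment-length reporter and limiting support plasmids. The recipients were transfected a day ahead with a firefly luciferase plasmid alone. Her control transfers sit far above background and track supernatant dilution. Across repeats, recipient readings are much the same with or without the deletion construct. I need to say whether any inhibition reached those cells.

The recipients' only plasmid encodes firefly luciferase. I would distrust this negative if they had received nucleoprotein and polymerase, because a surplus of those can hide a defective genome's interference, probably by easing competition. Firefly supplies no replication machinery, and her dilutions show that the readout responds to input.

I'll proceed normally: subtract background, normalise nanoluciferase to firefly, and divide the deletion value by its matched control in each repeat. I'll report that ratio with its confidence interval as no detectable carryover under these conditions.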